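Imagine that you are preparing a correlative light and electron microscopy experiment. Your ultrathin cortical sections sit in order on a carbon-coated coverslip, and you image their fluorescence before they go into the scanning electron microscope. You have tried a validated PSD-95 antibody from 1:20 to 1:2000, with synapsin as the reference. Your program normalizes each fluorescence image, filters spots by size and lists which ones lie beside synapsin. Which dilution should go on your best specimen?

Divide the paired spots by tissue volume, and stay at a dilution that keeps this density high. You might prefer to divide by all PSD-95 spots and look for a peak. But with this processing, paired and unpaired spots fade out together. That fraction can look just as good after you have lost most of your synapses. Use it mainly to compare different antibodies, and trade density for it only when the gain is large. The evidence here is still slim, so graph both quantities for your own series.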